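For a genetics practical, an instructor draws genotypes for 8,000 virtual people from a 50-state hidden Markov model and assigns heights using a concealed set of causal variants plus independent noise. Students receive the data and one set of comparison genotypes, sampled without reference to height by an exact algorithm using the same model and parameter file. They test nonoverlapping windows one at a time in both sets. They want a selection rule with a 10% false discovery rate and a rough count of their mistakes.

Such comparison genotypes, called knockoffs, can fail when a hidden Markov model only approximates real genomes. Marginal tests may then yield excess false discoveries for common and rare variants, even with 50 states, which calls for sequential regression knockoffs validated with the score. Here, however, the knockoff model itself generated the genotypes, so the standard derivation applies.

Because the knockoffs are exact, swapping a window with its knockoff leaves their joint distribution unchanged. If that window contains no causal variant, this remains true jointly with height.

Define W as the real window's −log10(p) minus its knockoff's. Swapping reverses the sign, so null signs behave like fair coin flips. Signal borrowed from neighbors favors neither side.

Consequently, K, the count with W ≤ −t, conservatively estimates the false windows among the R with W ≥ t. Choose the smallest positive t satisfying (1 + K)/max(1, R) ≤ 0.10, and select those R windows.

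The expected false fraction is at most 10%. Students can keep the supplied knockoffs and quote 0.10 × R as a rough count.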